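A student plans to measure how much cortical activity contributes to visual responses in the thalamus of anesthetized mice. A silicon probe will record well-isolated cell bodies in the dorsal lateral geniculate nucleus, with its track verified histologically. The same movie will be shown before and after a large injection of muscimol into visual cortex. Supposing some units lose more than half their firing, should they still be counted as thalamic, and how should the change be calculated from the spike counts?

Begin with what produces a recorded spike. An electrode detects currents in nearby membrane, which may belong to a cell body or to an axon from far away.

In cortical layer 4, both are present, so electrode position does not reveal where a spike began. One might silence the cortex and call only the unchanged units thalamic. However, in anesthetized mouse visual cortex, a large muscimol dose removes roughly 80% of average thalamocortical axon firing, so that rule rejects real axons. Findings differ among labs, and people recording there should check their own preparation. They should look for a slow, widespread second waveform peak and continued firing beside nearly silent neurons, then confirm by silencing the thalamus with the cortex still suppressed.

Here the electrode records cell bodies inside the geniculate. Their location establishes their origin, and no change in rate can alter it. The ordinary calculation follows.

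1. Define the sample by recording position, somatic waveform and isolation quality. Keep units that remain well isolated throughout, whatever their response to the drug.

2. A count grows with observation time, so convert it to a rate. For N0 spikes in T0 seconds of movie before injection, r0 = N0/T0.

3. For the same movie after injection, calculate r1 = N1/T1.

4. Cells start from different rates, so express the loss as a fraction, D = 1 − r1/r0, for units with a measurable baseline. Halving the rate gives D = 0.5.

5. Time and injection can also change firing, so calculate D for vehicle injections and subtract that mean from the muscimol mean, using animals as replicates.

Attributing the difference specifically to cortical feedback requires the usual check that the drug stayed in cortex, but the cells are thalamic either way. Keep the strongly suppressed units in the thalamic sample and report their rate changes with the rest.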